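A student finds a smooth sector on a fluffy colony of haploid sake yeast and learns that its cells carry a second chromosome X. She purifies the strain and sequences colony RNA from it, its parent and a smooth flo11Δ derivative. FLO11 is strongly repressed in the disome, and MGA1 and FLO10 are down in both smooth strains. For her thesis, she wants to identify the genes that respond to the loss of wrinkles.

Question 1. Does the overlap show that losing wrinkles represses MGA1 and FLO10?

No, because both strains also have less Flo11. Deleting FLO11 changes many genes, including its own regulators, whereas losing wrinkles can change very few. She has shown only that the deletion reproduces these changes.

Question 2. What experiment would separate the explanations?

She should build two cis3Δ isolates in the parent and verify that they are smooth yet keep most FLO11 expression, which is not guaranteed in her background. She should then sequence all strains together, normalize without chromosome X, and calculate log2 fold changes against the parent, subtracting one for that chromosome in the disome. The quietest equally smooth mutant best estimates the effect of shape.

Question 3. How should she then interpret MGA1?

A similar drop in every smooth strain would make it a candidate morphology effect. A drop confined to the disome and flo11Δ would be consistent with reduced Flo11, and might even help cause smoothness. Restoring FLO11 expression in the disome would help test that inference.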